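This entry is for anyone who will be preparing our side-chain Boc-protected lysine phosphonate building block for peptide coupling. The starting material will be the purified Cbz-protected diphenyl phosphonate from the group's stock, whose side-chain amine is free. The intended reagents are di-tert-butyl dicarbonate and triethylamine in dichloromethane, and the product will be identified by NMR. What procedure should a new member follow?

Very low lysine phosphonate yields arise when doubly Boc-protected 5-aminopentanal goes through the Lewis acid-catalysed condensation, which is why that step uses 5-azidopentanal. Here the phosphonate already exists, so ordinary Boc protection is appropriate.

1. Dissolve the amine in dichloromethane with triethylamine, which keeps it unprotonated.
2. Add a slight excess of di-tert-butyl dicarbonate and stir at room temperature until the amine is consumed, to cap the side chain fully.
3. Wash, dry and purify to remove leftover reagents.
4. Record the usual NMR spectrum for identification, and store the building block for coupling.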